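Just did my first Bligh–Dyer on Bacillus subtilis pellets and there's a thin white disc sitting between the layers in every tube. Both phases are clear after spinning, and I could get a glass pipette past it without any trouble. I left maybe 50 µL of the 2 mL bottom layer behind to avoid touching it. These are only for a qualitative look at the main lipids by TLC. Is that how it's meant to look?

Yes, that's exactly how it should look. The disc is denatured protein and cell debris, and the 50 µL you left is only 2.5% of the lipid layer, so there's no need to re-extract. Carry on to the TLC:

1. Dry the bottom phase under nitrogen and redissolve in 50 to 100 µL of 2:1 chloroform:methanol.
2. Spot 2, 5 and 10 µL on silica 60 to find a good loading.
3. Develop in 65:25:4 chloroform:methanol:water in a pre-equilibrated tank.
4. Stain with primuline or iodine. Expect mainly phosphatidylglycerol and phosphatidylethanolamine, with some cardiolipin and glycolipids. Ninhydrin picks out phosphatidylethanolamine and lysyl-phosphatidylglycerol.

Leftover extract keeps well at −20°C in glass with a PTFE-lined cap.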